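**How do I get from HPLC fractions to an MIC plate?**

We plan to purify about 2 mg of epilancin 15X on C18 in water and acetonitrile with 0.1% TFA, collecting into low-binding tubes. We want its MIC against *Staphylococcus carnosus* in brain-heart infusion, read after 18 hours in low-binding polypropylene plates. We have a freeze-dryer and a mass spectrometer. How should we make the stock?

**Best answer**

People usually warn about cationic peptides sticking to plastic, but your choice of tubes and plates already addresses that.

I would think about the fact that a highly charged molecule is being purified with an additive of opposite charge. Such an additive can stay behind as the counterion when the solvent goes. Even if there is too little to affect cells, you can't assume that the molecule performs equally well in every salt form.

Here, trifluoroacetate stays paired with the basic residues, however often you dry from water. For epilancin 15X, this gives markedly higher MICs, for reasons that are unknown. Simply dissolving the dried fractions would make you underestimate its potency, and correcting for the counterion's weight wouldn't repair that.

So convert it to the chloride before making your stock. Dilute the fractions with enough water to freeze well, and lyophilize. Dissolve the solid in 2 mM HCl, about 6 mL for your 2 mg, freeze in liquid nitrogen, and lyophilize overnight. Do at least three acid rounds, allowing four to five days overall. Don't try to hurry with much stronger acid, which can damage the dehydroamino acids. Only then dissolve the peptide in sterile water, measure its concentration, and dilute twofold from 20 to about 0.01 µM.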